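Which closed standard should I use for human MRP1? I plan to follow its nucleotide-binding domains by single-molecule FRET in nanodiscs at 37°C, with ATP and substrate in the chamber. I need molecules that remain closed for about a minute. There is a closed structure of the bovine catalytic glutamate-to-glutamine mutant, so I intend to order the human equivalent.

Order it, but prepare wild type too. A structure tells you that molecules occupy a state and gives no measure of how long they stay. That bovine mutant, tethered in detergent at room temperature, reopens after roughly half a minute, just as wild type does. Whether the substitution traps human MRP1 isn't established, so you'll have to find out in your nanodiscs at 37°C.

Run three chambers containing untrapped wild type, the mutant, and wild type plus vanadate. Vanadate needs active enzyme because it captures ADP after hydrolysis. It increases the closed fraction of bovine MRP1, though its effect on lifetime there is unsettled.

Leave ATP, magnesium and substrate in throughout. Lengthen the frames and turn down the laser until movies last several times the untrapped closed dwell. Measure closed occupancy and dwell time, correcting dwells for separately measured bleaching.

Discard a mostly open candidate. One that is mostly closed but reopens at the wild-type rate only marks the closed FRET value. Adopt a standard only if it clearly outlasts untrapped wild type and covers your minute.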